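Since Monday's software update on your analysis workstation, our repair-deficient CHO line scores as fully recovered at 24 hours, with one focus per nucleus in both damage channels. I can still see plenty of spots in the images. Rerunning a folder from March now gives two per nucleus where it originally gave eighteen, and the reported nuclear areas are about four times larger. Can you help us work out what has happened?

My best bet is that the update changed the pixel calibration. Doubling the pixel width quadruples areas, which could push real foci above the size limit. The March rerun implicates the analysis, so set aside all scores since Monday.

Check these on one March image:

1. Compare the pixel size and binning with the acquisition record. If nuclear areas are unchanged in pixels, restore the calibration.
2. If the image dimensions have doubled, turn off resampling on import.
3. If both match, inspect the detection outlines for merged or rejected spots, and restore March's size, threshold and splitting settings.

Confirm that March gives eighteen again, then reanalyse this week's raw images. Failing that, we should roll back the update. Keep that folder as a test for future updates.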